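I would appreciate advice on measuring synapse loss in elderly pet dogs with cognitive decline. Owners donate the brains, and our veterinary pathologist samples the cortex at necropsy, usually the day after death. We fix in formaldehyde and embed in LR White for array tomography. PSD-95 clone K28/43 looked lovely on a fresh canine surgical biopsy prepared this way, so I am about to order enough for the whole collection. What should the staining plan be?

Before ordering, compare K28/43 with its siblings K28/77, K28/74 and K28/37 on necropsy sections from several dogs. In human cortex, K28/43 can stain surgical samples well yet show almost nothing specific after autopsy, mimicking massive synapse loss while those siblings still work. Your biopsy therefore cannot settle the choice. That evidence is slim and may not transfer to dogs, so check directly.

Titrate on serial 70 nm sections, looking for puncta that persist between sections beside synapsin. Use the best clone for every dog, and verify any decline with another.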